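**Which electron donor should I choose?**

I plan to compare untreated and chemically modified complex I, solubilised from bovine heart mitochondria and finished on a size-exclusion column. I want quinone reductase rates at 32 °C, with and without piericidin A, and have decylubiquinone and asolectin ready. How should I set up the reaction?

**Best answer**

Following a substrate's loss overstates one process whenever another removes it too. Sludge tests can exaggerate biodegradation for that reason, probably because carbon sticks to solids.

For complex I, the familiar competitor is the alternative dehydrogenase NDH2. It co-purifies variably with the Yarrowia enzyme and makes inactive samples seem active and piericidin-resistant, so that work needs deamino-NADH and no normalising of near-background rates. But the source must contain NDH2 for this to happen. Yours is a mammal, and mammals have none.

Use ordinary NADH. Add your enzyme to buffer with asolectin and 200 µM decylubiquinone, with or without 1 µM piericidin. Start with 200 µM NADH and fit the linear fall in A340 minus A380.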